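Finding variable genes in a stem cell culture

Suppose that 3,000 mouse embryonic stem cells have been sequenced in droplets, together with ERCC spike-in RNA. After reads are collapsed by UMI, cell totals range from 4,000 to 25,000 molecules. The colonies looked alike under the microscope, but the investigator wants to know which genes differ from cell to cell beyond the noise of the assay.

The answer depends chiefly on where the noise baseline is placed. It is tempting to fit variance = μ + φμ² to the spike-ins, with μ as the mean count. Yet even when droplets receive identical RNA, ERCCs can vary much more than endogenous genes, which are almost Poisson once droplet totals are accounted for. Fitting the mouse genes also overstates noise, because raw counts contain both depth differences and biology. An unnecessary φ of 0.1 doubles the baseline for a gene averaging ten UMIs.

The baseline should therefore be calculated directly.

1. Discard the spike-ins, then find the endogenous total N_i for each of the n cells.
2. Express each gene's counts k_i as fractions, X_i = k_i/N_i. Do not take logarithms.
3. Find the pooled mean, M = Σk_i/ΣN_i.
4. Find the depth-weighted variance, V = ΣN_i(X_i − M)²/(n − 1).
5. Take V = M as the technical expectation, with no dispersion or zero-inflation term.
6. Score each gene by V/M. Draw many artificial datasets from Poisson(N_i × M), score them identically, and select a threshold that controls the false discovery rate.

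Next, inspect a log-log plot of V against M. Rare transcripts should sit near the identity line. In cells, an excess that grows with expression is expected, and neither this nor high-lying spike-ins warrants raising the line. A residual φ near 0.01 is possible, so check that abundant candidates also exceed V/M ≈ 1 + 0.01μ, especially those above roughly 0.1% of all counts. Weigh effect size too, since many genes may be significant.

The supporting evidence is limited, and findings differ among laboratories. Test your platform with a homogeneous RNA solution, which should track the line almost throughout. Such a control cannot reveal uneven lysis, so excess variance in cells is not necessarily biological. The evidence does not extend to plate protocols or counts without UMIs.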